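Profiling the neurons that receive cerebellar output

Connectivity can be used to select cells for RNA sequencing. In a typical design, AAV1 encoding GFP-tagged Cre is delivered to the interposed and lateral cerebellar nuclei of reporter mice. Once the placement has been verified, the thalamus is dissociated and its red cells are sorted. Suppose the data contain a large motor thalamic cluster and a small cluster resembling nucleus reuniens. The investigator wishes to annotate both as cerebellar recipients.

A sorter cannot tell which pathway delivered Cre, because minute amounts activate the reporter completely. Verifying placement is also insufficient. Virus can escape an apparently contained site, most likely along the superior cerebellar peduncle, and infect parabrachial neurons, which pass Cre to their own thalamic partners.

Each donor's hindbrain should therefore be fixed, and its library kept identifiable. Examine the full ipsilateral parabrachial nucleus, external lateral region included. Under one set of imaging conditions, compare its nuclear GFP with the injection core and a reserved slice of ventrolateral thalamus. Transsynaptic labeling is faint, so intensity approaching the core suggests direct uptake. Discard substantially infected donors, and test whether the small cluster grows with trace infection among the others. These criteria rest on sparse, qualitative evidence.

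The motor cluster can keep its annotation because its cerebellar input is independently established. The reuniens cluster remains of unresolved origin until retrograde tracing or another independent method demonstrates input from the injected nuclei. Small, dorsal injections should lower the risk in later cohorts, although they can miss genuine recipients.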